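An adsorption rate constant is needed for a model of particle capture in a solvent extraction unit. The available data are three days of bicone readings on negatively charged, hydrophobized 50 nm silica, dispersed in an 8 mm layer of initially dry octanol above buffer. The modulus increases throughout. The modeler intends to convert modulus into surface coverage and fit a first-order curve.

That conversion requires the signal to come from attached particles, but the torque also includes anything lying on the interface. Water uptake can aggregate silica in octanol, and because Stokes velocity scales with diameter squared, aggregates can arrive quickly even where charge prevents attachment.

To size this contribution, start from a mass balance.

1. A loss Δc in mass concentration from oil of depth H delivers ΔcH per unit area.
2. One layer of particles with diameter d and density ρ, packed at a fraction of 0.6, holds about 0.6ρd per unit area.
3. Dividing gives N ≈ ΔcH/(0.6ρd) monolayers.

With ρ = 2,200 kg/m³, losing just 0.1 g/L would deposit about 12 monolayers, so the fitted constant could describe settling.

Therefore, measure Δc over three days in dry, partly wet and saturated oil, and dry oil over buffer, matching the cell's material and depth. Presaturation cannot replace this test, since it supplies the suspected destabilizer. The mechanism is inferred indirectly, so let these measurements set your cutoff. Fit only readings before appreciable deposition, and only if pendant drop tension falls below a particle-free blank with impurities excluded. Otherwise, these data support no adsorption constant.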